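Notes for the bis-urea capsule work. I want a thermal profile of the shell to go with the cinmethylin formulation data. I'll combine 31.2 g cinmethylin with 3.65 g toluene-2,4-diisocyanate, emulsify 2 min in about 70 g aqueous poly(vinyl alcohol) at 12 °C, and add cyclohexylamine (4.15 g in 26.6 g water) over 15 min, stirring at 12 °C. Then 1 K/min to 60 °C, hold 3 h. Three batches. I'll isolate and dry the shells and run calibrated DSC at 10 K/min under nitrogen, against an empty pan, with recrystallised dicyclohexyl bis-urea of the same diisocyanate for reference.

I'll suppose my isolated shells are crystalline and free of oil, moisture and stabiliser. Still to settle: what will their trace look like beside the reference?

The diisocyanate meets water before it meets amine. Hydrolysis would give aromatic amines, which could react with more isocyanate and put oligomers into the shell. Would there be enough to show in DSC?

The head start is only 2 min at 12 °C, with the diisocyanate dissolved in oil droplets where water is scarce. Cyclohexylamine then reacts orders of magnitude faster than water does. The charge is also balanced, at about 42 mmol of amine to 42 mmol of isocyanate groups, so little isocyanate should remain when heating starts. Any oligomer should be minor, enough at most to broaden the peak slightly.

I expect the shell trace to look much like the reference. It should have a featureless baseline at lower temperatures, with no appreciable glass transition or cold crystallisation, followed by the same strong endotherm, roughly above 200 °C, where melting probably overlaps urea cleavage. Small shell crystallites may give a slightly earlier, broader peak than the recrystallised solid. I will report first-heating onset, peak temperature and enthalpy for all three batches.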